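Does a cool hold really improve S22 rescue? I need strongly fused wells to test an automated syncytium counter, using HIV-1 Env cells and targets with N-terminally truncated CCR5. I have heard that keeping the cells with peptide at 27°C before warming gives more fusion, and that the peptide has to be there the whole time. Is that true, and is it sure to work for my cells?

Yes, the gain is real, and severalfold for at least one Env. And yes, the timing matters there: peptide for only the last half hour is about as good as no hold. Add 200 μM S22 while combining the cells, then allow 2 h at 27°C and 2 h at 37°C. It is not guaranteed for every Env or receptor level, so compare it with direct 37°C incubation at that dose, including peptide-free wells for both. If you count clearly more peptide-dependent fusion by eye, use held wells to test your counter.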